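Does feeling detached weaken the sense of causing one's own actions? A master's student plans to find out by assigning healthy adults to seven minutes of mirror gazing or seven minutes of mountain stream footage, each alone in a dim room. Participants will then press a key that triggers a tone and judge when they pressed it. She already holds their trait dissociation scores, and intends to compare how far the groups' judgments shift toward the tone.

**1. Why might her comparison miss a real effect?**

The footage is itself a mild induction. Passive viewing in these surroundings raises depersonalization/derealization (DPDR) among average and high dissociators, so she would be comparing two partly dissociated groups. She might lose about half the timing difference, although that figure is rough and the evidence for the timing effect is modest.

**2. What should she change first?**

She should give controls a neutral factual article, matching the room, lighting and duration, and say, "Please read this article until I ask you to stop." The stream can remain as a third arm. Her planned contrasts would then be reading against both other arms, followed by footage against mirror.

**3. How will she know whether the control worked?**

She should measure DPDR and absorption separately at baseline, after the activity and after a short, immediate timing task. From a repeated-measures model of condition × time × trait, she can estimate the readers' change at low, average and high trait levels. Increased absorption is expected. If their DPDR also climbs, similar timing across groups cannot show that dissociation leaves agency untouched.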